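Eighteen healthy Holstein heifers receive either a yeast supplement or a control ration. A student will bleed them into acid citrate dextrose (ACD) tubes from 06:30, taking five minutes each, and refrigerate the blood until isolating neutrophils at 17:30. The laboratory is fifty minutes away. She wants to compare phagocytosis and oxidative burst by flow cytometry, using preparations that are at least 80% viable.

Send the blood ahead and start isolation by 09:30, within three hours of the first bleed.

Question 1: Why will the evening session not do?

Answer: Neutrophils undergo apoptosis even in cold blood, and ACD preserves them no better than EDTA. Expect many preparations to miss 80% viability at six hours and most by twelve, with reduced burst. Her first tube would wait eleven.

Question 2: Can all eighteen heifers go in one delivery?

Answer: They cannot. Taking 50 minutes of travel, 20 of packing and handover, and a 30-minute margin from 180 leaves 80 minutes, but she needs 90. She should bleed batches of ten and eight on separate mornings, alternating rations and recording each delay.

Question 3: How can she confirm that the schedule works?

Answer: The limit has only modest support, so she should process paired tubes immediately and at her longest delay. Viability is the share of all marker-identified neutrophils negative for both annexin V and propidium iodide, with only debris excluded. She should count passing preparations, because a good mean can hide failures.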